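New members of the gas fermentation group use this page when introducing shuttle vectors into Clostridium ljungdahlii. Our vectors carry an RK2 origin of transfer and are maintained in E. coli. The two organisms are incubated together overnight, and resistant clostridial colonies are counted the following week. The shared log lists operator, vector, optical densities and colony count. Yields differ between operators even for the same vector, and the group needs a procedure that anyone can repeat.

Each colony begins with a donor staying against a recipient long enough to pass on a plasmid. Only around two recipients in a million become transconjugants, and wet conditions lower that further, probably by letting cells float apart. A small culture on a fresh, bagged plate can therefore yield nothing. Steps 1 to 4 deserve the most care.

1. Prepare antibiotic-free rich plates with 1.5% agar two weeks ahead, or give them one to two days inverted and unsealed at 37 °C. Drying just the surface is unlikely to make them absorbent enough. Equilibrate them anaerobically to protect the recipient.
2. Harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. Include 10 mL of helper if the donor lacks transfer genes. Working targets, in OD600 × mL, are 4.5–12, 2–20 and 5, respectively. Large numbers compensate for rare transfer.
3. Give the E. coli a last wash in anaerobic medium and suspend them in about 100 µL. Add the recipient, resuspended only in its residual liquid. Keep the total near 100 µL, because a millilitre can cancel the benefit of aged agar.
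4. Spread and incubate anaerobically for 12–20 hours at 37 °C. Never bag the plates, since complete drying of the mixture is intended.
5. Scrape into 2–3 mL of medium and set the cells in selective medium with 1.5% low-melting agarose at about 37 °C. Embedding avoids poor initial surface growth. Allow three to seven days.
6. Return the plasmid to E. coli and digest it, because resistance alone does not prove it is intact.
7. Calibrate locally, as the drying effect has not been widely verified. Divide one mixture equally across fresh and dried plates at two volumes, in triplicate, and adopt whichever gives most transconjugants per recipient.
8. If counts remain poor, check the replicon. Choosing pIM13 over pCB102 can cost roughly a hundredfold, whereas donor Dam and Dcm status matters little here.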